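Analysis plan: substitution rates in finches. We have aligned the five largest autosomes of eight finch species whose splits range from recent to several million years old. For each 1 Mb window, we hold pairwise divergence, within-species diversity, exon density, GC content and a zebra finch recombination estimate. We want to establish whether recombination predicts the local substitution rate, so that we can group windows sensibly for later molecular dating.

We will compute every pair's divergence–recombination covariance twice, once for the whole chromosome and once for its middle half. Heavily recombining ends may substitute faster, partly through GC-biased gene conversion. An excess of a few percent can make the overall covariance positive and rising even when the interior covariance is negative and falling. A single estimate could therefore rank interior windows backward.

1. We will confirm that recombination and gene positions are broadly conserved, then plot divergence along each chromosome for progressively older splits. We will look for increasingly upturned ends. If rapid divergence lies elsewhere, we will abandon end trimming for that chromosome.
2. We will shift the interior boundaries around the start of the upturn to establish whether the sign is stable.
3. We will plot covariance against split time T, using Cov(d, X) ≈ Cov(ancestral diversity, X) + 2T·Cov(k, X), where d is divergence, X is recombination and k is substitution rate. The slope estimates 2·Cov(k, X). Correlation is unsuitable because the spread of divergence in its denominator increases with time.
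4. We will compare the change over time with diversity–recombination covariances in living finches. If it far exceeds them, larger ancestral populations are an unlikely cause.
5. We will repeat the analysis with exon density, for which constraint predicts increasingly negative covariance, and test whether exon density or GC content accounts for the recombination trend.
6. We will bootstrap genomic blocks, applying each draw to all pairs, because pairs sharing an ancestral node carry almost the same information.

Interior and whole-chromosome results will appear separately. A negative, declining interior covariance will be read as slower substitution at higher recombination, consistent with more efficient purifying selection. Trimming cannot exclude mutation rate variation or remove all gene conversion. Evidence for the reversal is limited and mixed, so we will test all five chromosomes individually.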